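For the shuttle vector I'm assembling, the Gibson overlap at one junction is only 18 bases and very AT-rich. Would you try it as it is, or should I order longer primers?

I'd order longer primers. An AT-rich 18-base overlap probably melts well below the 50°C reaction temperature, so that junction will anneal poorly, and a new oligo costs less than a week of screening empty clones.

For the redesign and assembly:

1. Extend the overlap to 30 to 40 bases, aiming for a Tm of at least 50°C for the overlap alone. You can often do this by lengthening the tail of just one primer, leaving its annealing portion unchanged.

2. If there is a more GC-rich stretch nearby, extend into it or move the junction there. Avoid long runs of A or T, repeats and hairpins, particularly terminators. Standard desalted oligos are usually fine up to about 60 bases.

3. For two or three fragments, use 50 to 100 ng of vector with a twofold molar excess of each insert. For four or more, use equimolar amounts. Incubate at 50°C for an hour and transform about 2 µl.

4. Treat PCR products made from plasmid templates with DpnI and clean them up, since carried-over template is a common source of false positives. Include a vector-only reaction to measure the background.

If you already have the fragments and it's only a two- or three-piece assembly, it's reasonable to try it while the primers ship, preferably with NEBuilder HiFi if you have it. Screen about eight colonies by PCR across the weak junction, and sequence the whole plasmid from a positive. With more pieces, I'd just wait.

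If the whole region is AT-rich and the longer overlap still fails, fuse the two neighbouring fragments by overlap extension PCR first, or use restriction or Golden Gate cloning, which don't depend on a stable overlap. Should the AT-rich fragment itself amplify poorly, lowering the extension temperature to about 65°C and doubling the extension time often helps.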